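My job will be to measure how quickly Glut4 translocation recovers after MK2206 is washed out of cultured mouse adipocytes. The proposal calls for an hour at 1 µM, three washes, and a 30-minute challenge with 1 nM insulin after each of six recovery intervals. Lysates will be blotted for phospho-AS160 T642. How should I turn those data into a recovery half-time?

Before choosing a curve, I notice that I'd be timing a relay signal and naming the result after the process it feeds. When a process has several requirements, one can be satisfied while the whole remains stalled. I'm reminded of an entry inhibitor that leaves cytomegalovirus binding intact on ice but reduces retention at body temperature, possibly because the cold assay sees only the first loose contact.

My equivalent of that loose contact is the band. It could suggest partial function while Glut4 is still stuck inside, making recovery look too early. Raising the dose to get a blank starting lane would just leave more drug to wash out.

With MK2206 present, translocation can be absent despite considerable T642 phosphorylation. The explanation is unsettled, labs report different things, and I can only suspect that it applies during washout. I'll check by pairing the blots with surface HA staining of HA-Glut4-GFP cells. First I'll titrate around 1 µM for the lowest dose that stops translocation, and confirm that resistant Akt2-W80A rescues it. Then I'll fit the half-time to the insulin-induced rise in HA/GFP, expressed relative to time-matched vehicle controls.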